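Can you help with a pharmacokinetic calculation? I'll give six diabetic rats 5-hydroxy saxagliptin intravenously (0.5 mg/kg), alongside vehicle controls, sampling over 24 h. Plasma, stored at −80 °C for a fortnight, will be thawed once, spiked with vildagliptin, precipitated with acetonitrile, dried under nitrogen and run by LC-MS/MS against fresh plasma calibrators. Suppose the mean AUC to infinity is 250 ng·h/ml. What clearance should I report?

I need dose divided by AUC, so my question is whether that AUC faithfully represents the compound in plasma. The instrument responds to a chosen mass transition at a particular retention time, relative to vildagliptin.

Could some analyte have disappeared before measurement? Fresh calibrators wouldn't correct for storage loss, and this class of nitrile can cyclise, particularly when warm or alkaline. A 20% loss would inflate clearance by 25%. But a fortnight at −80 °C with one thaw is gentle treatment, and the calibrators share the extraction, drying and autosampler steps. I'd expect any remaining loss to fall within ordinary assay error.

Could something else supply or hide the signal? Vildagliptin is about 28 mass units lighter, so it is readily distinguished, and vehicle plasma would reveal an endogenous peak in the absence of drug. Diabetic plasma might alter ionisation, but chromatography and the related internal standard should limit that. Because the metabolite itself is injected, I need no correction for bioavailability or the fraction formed from saxagliptin.

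Taking the dose as free base, I get 500,000 ng/kg divided by 250 ng·h/ml, so I'd report a plasma clearance of 2.0 L/h/kg, or about 33 ml/min/kg. For the final mean and SD, I'd calculate each rat's clearance separately, which may give a slightly higher mean.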